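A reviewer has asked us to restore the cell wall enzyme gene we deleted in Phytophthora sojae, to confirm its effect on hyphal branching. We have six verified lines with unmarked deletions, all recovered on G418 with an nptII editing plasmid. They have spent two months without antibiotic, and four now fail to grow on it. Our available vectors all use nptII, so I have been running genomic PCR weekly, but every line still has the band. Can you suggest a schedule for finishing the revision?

You can stop waiting for the band to disappear. What must disappear is the transcript and the resistance. Once the old nptII is entirely silent, a new copy can make cells resistant with negligible background.

Begin this week by plating your four candidates on 50 μg/ml G418 with wild-type and resistant controls. Discard any with even slight growth, as leftover expression produces many false transformants. Replace the weekly PCR with RT-PCR, and keep lines that show actin but no nptII message while the resistant control shows both.

Use your first protoplast preparation for a mock transformation. Accept a line only if it regenerates well without antibiotic and leaves the G418 plates empty. The evidence for reuse is slim, and this tests it in your own material. Persistent background calls for another selection, such as oxathiapiprolin.

Then deliver fresh nptII with the restoring construct, its original guide sites synonymously altered to prevent recutting, and select at the same dose. Leave time for single-zoospore purification, genotyping, and comparing the restored transcript with wild type in hyphae, since correctly inserted genes can still be silent.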